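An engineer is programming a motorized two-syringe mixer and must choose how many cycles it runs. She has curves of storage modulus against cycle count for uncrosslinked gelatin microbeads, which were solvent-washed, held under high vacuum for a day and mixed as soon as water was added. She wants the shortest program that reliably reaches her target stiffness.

Stiffness builds when hydrated surfaces are sheared together. As a rough model, with N cycles at frequency f and hydration delay t, useful cycles number N − ft, or zero if that is negative. High vacuum lengthens t even without heating, so her curves probably overstate the mixing needed.

Minimizing N therefore means shrinking t. She should air-dry fresh beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, or give the existing powder an hour in water first. She should then remeasure the curves and program from those.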